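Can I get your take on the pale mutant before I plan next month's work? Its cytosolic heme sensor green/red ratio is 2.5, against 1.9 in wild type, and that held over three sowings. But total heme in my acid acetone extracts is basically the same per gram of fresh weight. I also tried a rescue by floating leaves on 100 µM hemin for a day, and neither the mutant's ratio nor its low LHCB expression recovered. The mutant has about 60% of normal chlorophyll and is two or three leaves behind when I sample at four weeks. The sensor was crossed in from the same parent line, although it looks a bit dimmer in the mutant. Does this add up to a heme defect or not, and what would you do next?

Not yet. Assuming heme quenches your sensor's green signal, the higher ratio fits less available cytosolic heme, but paleness and dimmer expression could also produce it. Unchanged total heme doesn't exclude a defect, since the labile pool is small. The failed rescue means little, because floated leaves may take up hemin poorly. Results with it are mixed, so check whether your treatment lowers the wild-type ratio.

I'd work in this order.

1. Test for an optical artefact. Less chlorophyll changes light absorption, and autofluorescence matters more with a dim sensor. Subtract background from sensor-free plants of each genotype and compare epidermal cells of similar red brightness. Start introducing a heme-binding-deficient sensor now, because the same gap with that control would indicate an artefact.

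2. Match development. Stagger sowings by about a week and compare the same leaf position at equal leaf number. Include an unrelated pale mutant, since low LHCB often accompanies chloroplast trouble.

3. Repeat the rescue with the heme precursor 5-aminolevulinic acid (ALA). Give both genotypes 0, 0.5, 1 or 2 mM in 20 mM Tris, pH 7.4, in darkness to avoid photodamage, and measure ratios and LHCB at 4 and 24 hours. If neither ratio falls, delivery or sensor response remains unproven. If only wild type responds, suspect a block after ALA or in heme export.

If the gap survives these controls and ALA closes it, you have good evidence for reduced labile heme, even if LHCB stays low, since darkness and other tetrapyrroles also affect it. If the controls erase the gap, pursue chlorophyll synthesis or chloroplast development.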